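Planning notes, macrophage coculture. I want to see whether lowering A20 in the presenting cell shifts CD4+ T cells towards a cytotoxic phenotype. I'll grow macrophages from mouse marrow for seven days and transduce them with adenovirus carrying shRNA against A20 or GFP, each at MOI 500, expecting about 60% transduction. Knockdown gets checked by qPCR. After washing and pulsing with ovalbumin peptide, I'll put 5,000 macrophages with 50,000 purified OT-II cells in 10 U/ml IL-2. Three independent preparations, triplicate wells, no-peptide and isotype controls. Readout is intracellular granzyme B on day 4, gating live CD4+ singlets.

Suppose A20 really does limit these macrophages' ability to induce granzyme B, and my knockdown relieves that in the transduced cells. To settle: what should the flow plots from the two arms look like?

My first worry is that adenovirus at MOI 500 activates macrophages by itself. That is likely, but the shGFP arm gets the same dose, so it should raise the baseline in both arms. To mislead me, the two stocks would have to differ substantially in particle load or contamination, or the control would have to saturate granzyme B. Neither seems likely with comparably prepared stocks and only 10 U/ml IL-2. Since A20 is a feedback brake, viral stimulation may even help reveal its loss, so my conclusion applies to vector-exposed macrophages.

Would 60% transduction split the plot into 60% responders and 40% nonresponders? I am measuring T cells, which can contact several macrophages and share their cytokines over four days. Partial transduction should therefore dilute the effect without imprinting that proportion on the T cells.

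So I expect the shA20 arm to show more granzyme B among live CD4+ singlets, with a larger positive fraction and probably higher intensity, appearing as a rightward shift or heavier tail that overlaps the control. The shGFP arm should show a lower but probably real signal, while no-peptide wells should sit near background. The difference should run the same way in all three preparations.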